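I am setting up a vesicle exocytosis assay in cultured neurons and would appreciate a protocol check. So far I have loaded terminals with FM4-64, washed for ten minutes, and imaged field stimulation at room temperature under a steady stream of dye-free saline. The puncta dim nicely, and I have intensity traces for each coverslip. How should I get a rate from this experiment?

A quick fit to those traces could underestimate exocytosis. FM4-64 clings to membranes, and whatever remains at retrieval goes back inside regardless of flow. Roughly, k(observed) = f × k(true), where f is the fraction of dye lost per fusion. If half escapes, you see about half the rate.

The essential change is to perfuse about 1 mM Advasep-7 or Captisol during every destaining train. Start this dye scavenger in the wash and leave it on, together with glutamate receptor blockers.

Collect a few minutes of baseline, discarding runs that fade by more than about 1.5% per minute. Finish with 100 seconds at 20 Hz, subtract what remains, and normalize to baseline. Calculate k = −(dF/dt)/F over windows of about 20 seconds at 20 Hz, using a single exponential only if k is constant.

Not all laboratories find the same effect, so verify yours. Run FM4-64 with and without scavenger, then the faster-dissociating FM2-10 with scavenger. If FM2-10 still outpaces FM4-64, clearance needs more work.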